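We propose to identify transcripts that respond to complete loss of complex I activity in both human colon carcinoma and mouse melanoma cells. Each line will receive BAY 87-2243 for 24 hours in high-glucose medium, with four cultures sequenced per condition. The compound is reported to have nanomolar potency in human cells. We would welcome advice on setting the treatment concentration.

Review: The only potency quoted comes from one of the two classes being compared. Any rule built on one class quietly lends its properties to the other. In dual-energy CT, a body-size correction designed for iodine assumes that calcium's signal changes just as much, and so returns wrong calcium concentrations.

A dose based on the human figure would similarly credit the mouse cells with human sensitivity. They would probably be only partly inhibited, and transcripts that failed to respond would be misreported as specific to human cells.

Complex I inhibitor doses cannot be assumed to transfer. Plan for roughly 1 µM in the human line and up to 20 µM or more in the mouse line. These are starting points, as the evidence covers few lines and does not separate species from tumour type. The gap also depends on the compound, being only about twofold for EVP 4593.

Titrate each line, and use the lowest concentration that eliminates FCCP-driven respiration after subtracting the rotenone/antimycin A rate. To answer objections to the higher dose, treat isogenic NDUFS3 knockouts for 72 hours with pyruvate and uridine. A specific dose should leave their growth unchanged.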